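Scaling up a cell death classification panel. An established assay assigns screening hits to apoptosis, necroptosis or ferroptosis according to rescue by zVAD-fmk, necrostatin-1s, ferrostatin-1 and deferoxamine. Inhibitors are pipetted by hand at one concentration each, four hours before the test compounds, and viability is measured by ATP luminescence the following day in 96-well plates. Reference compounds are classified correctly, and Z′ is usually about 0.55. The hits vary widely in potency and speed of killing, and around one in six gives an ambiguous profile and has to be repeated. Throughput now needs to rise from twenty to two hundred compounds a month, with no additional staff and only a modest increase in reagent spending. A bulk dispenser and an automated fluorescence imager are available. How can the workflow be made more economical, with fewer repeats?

Match dose and timing to each hit, since overwhelming or incomplete killing probably causes most repeats.

1. Move to 384-well plates, bulk dispensing cells and inhibitors.
2. Run a six-point titration first, then test rescue in duplicate at two doses giving roughly 50 and 80% killing.
3. Image a dead-cell dye such as SYTOX Green at about 6, 24 and 48 hours, normalizing to cell number. This catches fast and slow killers and saves ATP reagent.
4. Test simultaneous inhibitor addition with your references, though deferoxamine may still need pretreatment.
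5. Fix rescue thresholds beforehand, allowing a "mixed or other" category, and repeat only technical failures.

Before switching, confirm Z′ of at least 0.5 and agreement on twenty previous hits. If imaging becomes the bottleneck, use low-volume ATP luminescence.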